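How often is a weak performer just badly served by the assay? Pectate lyases, which digest plant cell walls, are ranked by how well they soften leaves. Their preferred acidities differ so much that a common buffer can leave a capable enzyme looking almost dead.

I also read about fungal glutathione transferases cutting a test ester. Glutathione, their normal partner, accelerates some and makes others undetectable, probably through competition for an overlapping site. Both screens impose one condition on candidates with different needs.

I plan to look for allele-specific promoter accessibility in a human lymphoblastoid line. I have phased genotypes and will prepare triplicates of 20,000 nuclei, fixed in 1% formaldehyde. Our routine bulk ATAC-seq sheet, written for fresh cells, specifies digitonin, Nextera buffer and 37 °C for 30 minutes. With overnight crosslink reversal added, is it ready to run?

I too would be imposing one material's condition on another, which risks underrating the newcomer. Temperature is my shared buffer, and fixed nuclei are my misjudged enzyme. Weak promoter signal could conceal real allelic imbalances.

The enzymes can't tell me which way to move. That is an empirical point, so far from one line: 55 °C improves transcription start site enrichment about 1.5-fold after fixation, while reducing it in native nuclei. I'll amend the sheet to 55 °C for 30 minutes, unshaken, for every replicate. I can spare a little enhancer coverage, but mitochondrial reads will rise, so I'll order at least twice the nuclear depth I need.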